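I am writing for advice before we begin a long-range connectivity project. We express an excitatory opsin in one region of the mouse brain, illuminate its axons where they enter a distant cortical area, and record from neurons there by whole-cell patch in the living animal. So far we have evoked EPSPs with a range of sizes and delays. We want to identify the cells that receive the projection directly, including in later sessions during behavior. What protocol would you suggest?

The plan rests on a difference between slices and living cortex. In slices, tetrodotoxin (TTX) abolishes evoked release, and 4-aminopyridine (4-AP) is needed to bring direct responses back. In vivo, under strong light, TTX alone removes indirect EPSPs and leaves direct ones standing. The reason for the difference is unsettled, but copying the slice recipe would expose your animals to a convulsant you do not need.

First, measure each cell's baseline amplitude and onset latency with single 2 ms pulses and brief trains. Use approximately 20 mW over a spot 400 µm wide. Power matters, since weaker light slows direct responses.

Second, cover the exposed surface with 1 mM TTX. A bath-style dose, a thousandfold lower, might let deep neurons keep relaying signals that you would mistake for direct input. Proceed when depolarizing current no longer makes the cell fire.

Third, present identical stimuli. A cell that retains its EPSP is connected, and one that loses it has no detectable direct input.

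Fourth, validate some retained responses by abolishing them with surface application of 20 mM NBQX and 30 mM AP5. Also look histologically for local cell bodies carrying the opsin, as they could produce false positives.

Fifth, gather about 15 cells per pathway and select the baseline latency that best splits the two classes. Anticipate a value near 5 ms.

Sixth, use that threshold without drugs in behaving animals, keeping the illumination constant. If the classes overlap much, stay with TTX. Try to reproduce a familiar pattern too, such as whisker somatosensory input favoring superficial motor cortex.

The evidence is modest and confined to mouse motor cortex with ChR2 or ReaChR. The lowest adequate TTX dose is unknown, and faint connections could be overlooked. Repeat the calibration for dimmer light, poorer expression or deeper cells. If an established direct projection fails the test, check light and expression before turning to 4-AP.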